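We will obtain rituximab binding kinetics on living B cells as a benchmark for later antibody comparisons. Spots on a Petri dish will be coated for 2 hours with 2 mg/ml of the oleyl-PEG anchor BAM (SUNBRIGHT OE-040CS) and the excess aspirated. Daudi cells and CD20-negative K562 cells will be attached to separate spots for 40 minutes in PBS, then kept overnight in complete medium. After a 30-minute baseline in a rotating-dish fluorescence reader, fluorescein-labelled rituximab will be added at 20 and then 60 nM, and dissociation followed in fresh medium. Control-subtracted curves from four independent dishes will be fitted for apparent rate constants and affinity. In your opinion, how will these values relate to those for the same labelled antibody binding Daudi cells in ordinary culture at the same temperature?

The main difference from ordinary culture is the tether, so the question is whether it could alter CD20 or keep antibody from reaching it. BAM holds cells by inserting an oleyl chain into the lipid bilayer, without binding or crosslinking CD20. Excess anchor is removed, contact is largely confined to the underside of each cell, and the cells recover overnight in complete medium. Most of the surface therefore remains freely exposed. Hiding some CD20 against the dish would mainly reduce signal amplitude, whereas the rate constants come from the shape of the curves. Changing those appreciably would require a disturbance of CD20 across the exposed membrane, which such local anchoring is unlikely to cause.

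Bivalent binding and CD20 clustering make the fitted constants apparent values, but both also occur on suspended Daudi cells. I would expect the association rate, dissociation rate and apparent affinity to match those in ordinary culture within normal experimental variation, making them a sound benchmark for later antibodies measured and fitted the same way.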